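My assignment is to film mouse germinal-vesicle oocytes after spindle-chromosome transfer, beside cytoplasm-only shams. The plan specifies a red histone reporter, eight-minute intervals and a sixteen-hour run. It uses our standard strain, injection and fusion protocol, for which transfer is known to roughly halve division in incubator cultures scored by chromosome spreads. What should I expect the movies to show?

I'll be illuminating two sets of living cells, one carrying an extra burden. Equal exposure needn't mean equal harm, since a treatment can lower a cell's tolerance of being observed. With added chromosomes, that could produce an arrest on the microscope which I would wrongly put down to the transfer alone.

But that explanation requires the defect to shrink or vanish when nobody films. Here it is already established in incubator cultures, with the same protocol and with segregation checked directly. Imaging can't be responsible for a failure in cells that are never imaged alive.

My working expectation is therefore that recipients will enter anaphase about half as often as shams, and I can attribute a gap of that size to the transfer. I don't need extra unfilmed groups. I'll film both sets together as specified, and use the movies to see where the recipients stall.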